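Inducible T7 polymerase is meant to tell us how well silenced yeast chromatin keeps enzymes out. Two hours after induction, transcription is strongly blocked. Under continuous induction it leaks, possibly through brief openings over generations, and the barrier looks feeble.

Now consider human blood cells transfused into immunodeficient mice. They start leaving the circulation within minutes, so if you call your five-minute sample complete recovery, you overstate survival. Both measurements arrive after the early state has gone.

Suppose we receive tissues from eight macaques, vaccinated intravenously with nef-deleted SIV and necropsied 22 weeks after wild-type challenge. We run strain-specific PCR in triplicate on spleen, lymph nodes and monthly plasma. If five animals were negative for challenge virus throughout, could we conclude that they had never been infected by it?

We too are arriving late, and the body has had months to erase an early event. Like the transfused cells, virus could have come and gone uncounted, so we would overestimate sterilising protection.

Unlike those experimenters, we cannot simply sample sooner. But only challenge virus makes intact Nef, which may leave traces. Stimulate mesenteric lymph node T cells with Nef peptides the vaccine cannot encode, and stain spleen for wild-type Nef, using vaccinated, unchallenged controls. These tests are of unknown accuracy, so call PCR-negative animals with reproducible traces "probable controlled or cleared infection". Report them separately from viraemic animals and from wholly negative ones, for which you can claim only "no evidence of infection".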